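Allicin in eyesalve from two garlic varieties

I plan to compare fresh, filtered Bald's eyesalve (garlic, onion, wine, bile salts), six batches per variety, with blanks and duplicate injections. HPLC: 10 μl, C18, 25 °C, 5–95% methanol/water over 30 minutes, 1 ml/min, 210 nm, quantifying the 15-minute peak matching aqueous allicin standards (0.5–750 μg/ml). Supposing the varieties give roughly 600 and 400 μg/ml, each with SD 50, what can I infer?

If your comparison proved wrong despite clean blanks and matching duplicates, the likeliest culprit would be peak assignment, since neither control shows what the 15-minute peak contains.

The salve could shift allicin's retention relative to aqueous standards, leaving you integrating something else. However, you are injecting only 10 μl of a mostly aqueous sample into a gradient starting at 5% methanol. Allicin is neutral and should focus at the column head, while the ethanol and acids wash through. The bile salt load is small, too. A shift large enough to misassign a major peak is unlikely, and spiking one sample with allicin would confirm that.

Co-elution is more plausible, because many compounds absorb at 210 nm. Provided the onion and wine come from common lots, their contribution should be similar in both groups, inflating the concentrations but largely cancelling in the difference. To create your result, a garlic-dependent contaminant would have to differ by the equivalent of 200 μg/ml. Related thiosulfinates might contribute a little, but allicin dominates in freshly crushed garlic, so that is improbable.

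You can reasonably infer that the first variety gives about 200 μg/ml more allicin in fresh salve, or roughly 50% more. Both means lie within your calibration range. With six independent batches each, the standard error of the difference is about 29 μg/ml, giving a 95% confidence interval of roughly 135 to 265. This applies to the garlic lots tested, with matched preparation times, and does not by itself establish greater antibacterial activity.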